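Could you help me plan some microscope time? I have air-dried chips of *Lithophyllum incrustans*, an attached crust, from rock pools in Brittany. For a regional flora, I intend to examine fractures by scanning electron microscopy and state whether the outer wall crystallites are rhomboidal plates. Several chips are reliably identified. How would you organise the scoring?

Hold back any "absent" based on indistinct walls until you have tried the basal hypothallus. Free-living Mediterranean *L. racemus* and *L. pseudoracemus* show regular rhomboids there, yet irregular crystallites in the same individual's perithallus and often its epithallus. That isn't established for attached crusts, and labs report differing results, so test your identified chips. Photograph the three tissues on a shared fracture at equal magnification, score them unlabelled, and compare the frequency of clear rhomboids. For the flora, make epithallial and meristem walls your default, and take distinct rhomboids there as your answer.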